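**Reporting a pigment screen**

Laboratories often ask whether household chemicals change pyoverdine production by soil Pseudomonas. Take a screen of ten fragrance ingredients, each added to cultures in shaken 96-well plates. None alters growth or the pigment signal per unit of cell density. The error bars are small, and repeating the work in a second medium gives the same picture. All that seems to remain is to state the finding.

First repeat the test in flasks. Wells may supply so little oxygen that controls underproduce in either medium, masking reductions of a quarter or even well over half. Shake 10 mL cultures in 100 mL Erlenmeyers at about 180 rpm, testing every ingredient at its highest screened concentration that spares growth. Include parallel plates, separate solvent controls, and biological triplicates. For each vessel, calculate the treated-to-control ratio of blank-corrected, density-normalized signal. Report no substantial effect only if both confidence intervals exclude meaningful change. Evidence across strains is lacking, so check yours directly.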